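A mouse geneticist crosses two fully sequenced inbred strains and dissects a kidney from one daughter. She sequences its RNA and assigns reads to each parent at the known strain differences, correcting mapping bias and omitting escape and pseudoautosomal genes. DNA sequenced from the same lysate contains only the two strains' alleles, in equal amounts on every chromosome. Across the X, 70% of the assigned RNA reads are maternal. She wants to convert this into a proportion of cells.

Let p be the fraction of cells whose active X is maternal. For a fully inactivated gene, each of those cells makes about k maternal transcripts, and each remaining cell makes about k paternal ones. The expected maternal read fraction is then

r = pk / [pk + (1 − p)k] = p.

Strain differences in expression move individual genes, so r is summarised over many genes.

This derivation assumes that all the cells have one genotype, with one copy of each allele. In public libraries genotyped only from their own RNA, that is uncertain. Pooling, contamination or chimerism could unbalance every chromosome, and even a tight X signal would mislead. Such libraries need the same fit on two autosomes matched to the X for size, with rejection if either folded value reaches 0.60.

Here, the DNA from the very lysate that supplied the RNA shows a single, evenly heterozygous genome, and the informative sites were known beforehand. The assumption holds, so she can take p ≈ 0.70. About 70% of the sampled kidney cells use the maternal X.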